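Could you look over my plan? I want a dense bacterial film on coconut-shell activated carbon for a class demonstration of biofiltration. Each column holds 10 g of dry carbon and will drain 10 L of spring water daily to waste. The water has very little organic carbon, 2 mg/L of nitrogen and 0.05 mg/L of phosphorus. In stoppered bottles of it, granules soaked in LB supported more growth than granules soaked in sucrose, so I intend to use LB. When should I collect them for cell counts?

Choosing LB from those bottles could cost you severalfold in biofilm. Bottles exhaust their minerals, whereas columns keep receiving more. Calculate supply as concentration × flow × time ÷ dry mass. Eight days gives you 16 mg nitrogen and 0.4 mg phosphorus per gram, above the roughly 1.2 and 0.26 mg needed for 24 mg sucrose. Adsorb that much sucrose per gram, rinse briefly and start the flow. Collect around day eight, because the peak is temporary. Evidence across waters is thin, so run one LB column alongside to check.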